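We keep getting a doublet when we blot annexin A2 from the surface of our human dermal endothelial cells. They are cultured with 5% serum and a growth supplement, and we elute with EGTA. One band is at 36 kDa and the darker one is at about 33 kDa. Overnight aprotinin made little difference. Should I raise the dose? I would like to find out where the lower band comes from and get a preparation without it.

More aprotinin is unlikely to solve this. In endothelial cultures with serum, that band can be mainly the work of a chymotrypsin-like activity. Plasmin cuts an estimated five residues away, giving a fragment that you can barely distinguish from it. Suppressing one enzyme leaves the protein available to the other, so your result does not rule plasmin out. Plan on inhibiting both.

1. Prepare two plates. Leave one unstripped, and treat the other for 20 minutes at 4°C with 10 mM EGTA in Hank's solution lacking calcium and magnesium. This lets you follow newly displayed protein, where plasmin's role shows more clearly.
2. On each plate, set up four conditions in your usual medium: untreated, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and the two together. The combination is the one that should preserve the protein. Add everything at the outset, with the chymostatin fresh because it does not last in water, and incubate for 24 hours. Do not assume that aprotinin can substitute, as it is untested in the pair.
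3. Collect EGTA eluates and run a gel with good separation between 30 and 36 kDa. Include lysate from stripped cells as your full-length standard, and detect with a C-terminal antibody.
4. Inspect each fragment's shape and position. α2-Antiplasmin alone may change little, or sharpen the band after stripping. Chymostatin alone may leave a slightly larger fragment and one around 31 kDa. Success is barely any signal under 36 kDa.
5. Assay the serum and supplement separately with a chromogenic chymotrypsin substrate. Do not dismiss a low reading.
6. Save the medium, because blocking plasmin can send more membrane-bound annexin A2 into it. Clear it for 5 minutes at 2,000×g, collect membranes for 30 minutes at 17,000×g, and blot them.

This advice rests on qualitative work in a single line. The chymotrypsin-like enzyme is unidentified, and serum is only its probable source. Rerun the four conditions for a new serum lot, serum-free medium or another cell type, since plasmin may dominate in cells such as monocytes.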